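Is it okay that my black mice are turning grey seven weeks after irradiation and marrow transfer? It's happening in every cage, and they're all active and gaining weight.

Yes, that's normal for black mice after transplant doses of irradiation. Radiation depletes the melanocyte stem cells in hair follicles, so new hair grows in grey or white, and seven weeks is typical timing. It often starts in patches, spreads as the coat turns over, and is usually permanent. It needs no treatment and doesn't indicate graft failure or GVHD.

Carry on with your usual weighing and checks, and call the vet only if you see something more, such as scaly or ulcerated skin, hunching, diarrhoea or weight loss. It's worth writing "expected greying after irradiation" on the cage cards so animal staff don't flag it or suspect a strain mix-up.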